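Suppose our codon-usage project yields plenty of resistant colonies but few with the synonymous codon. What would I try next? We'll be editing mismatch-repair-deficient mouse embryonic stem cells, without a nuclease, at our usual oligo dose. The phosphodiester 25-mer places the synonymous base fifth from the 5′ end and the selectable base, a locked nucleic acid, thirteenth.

Two messages would be entering together and only one arriving. When the vehicle gets broken between them, sending more vehicles raises the total without improving the proportion.

In these cells the oligo's first six to eight bases usually disappear, probably clipped off by an endonuclease. My synonymous base would go with them, and I might wrongly decide that the codon is poorly tolerated. A 5′ acridine would add colonies while barely changing that fraction.

I'd reorder with phosphorothioates at exactly three linkages, 5–6, 6–7 and 7–8, directly inward of the synonymous base. That placement takes retention from around 10% to around 90%; a block between positions 8 and 11 keeps the synonymous base in only about half of resistant colonies, and a terminal one doesn't help. I'd run old and new oligos together, scoring colony yield and double edits, before blaming the codon.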